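Stray microtubules jut from the first meiotic spindle when the fission yeast motor Pkl1 carries three copies of GFP. The tag partly impairs the motor, although growth and spore counts look normal. A fusion can thus work well enough to sustain a cell while failing in precisely the process under study.

Apply this to a cell-cycle experiment.

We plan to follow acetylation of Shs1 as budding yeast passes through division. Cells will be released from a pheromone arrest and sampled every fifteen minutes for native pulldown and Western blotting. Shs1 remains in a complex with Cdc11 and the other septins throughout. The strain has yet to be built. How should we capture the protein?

A handle on Shs1 would, as with the motor, alter the very protein whose behaviour is wanted. Normal budding would no more vouch for its acetylation than spores vouch for spindles. Indeed, C-terminal GFP markedly diminishes its acetyl-lysine signal, for reasons not understood, so a real peak could sink towards background and the time course appear flat.

Shs1 should carry no tag, since even a 3 kDa epitope appears to interfere. Capture it through Cdc11-GFP, washing with 300 mM sodium acetate and 0.5% NP-40. Resolve the native band from Cdc3 on a 7.5% gel, and plot its acetyl-lysine signal divided by the Shs1 recovered at each time.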